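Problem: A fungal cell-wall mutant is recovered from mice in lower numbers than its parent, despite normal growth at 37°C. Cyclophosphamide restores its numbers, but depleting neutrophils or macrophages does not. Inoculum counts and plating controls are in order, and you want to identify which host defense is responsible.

Possible cause: Body heat may be restricting the mutant. Mice approach 38°C nightly, where some mutants that tolerate 37°C stall, and cyclophosphamide can lower their temperature by around 1°C.

Action: Measure the mutant-to-parent growth rate ratio at 36, 37, 38 and 39°C. Log core temperature around the clock in treated and vehicle animals. If the ratio is lower at vehicle temperatures, repeat with treated mice warmed to match. Rescue that vanishes points to cooling. This explanation is not firmly established, so also check whether your depletions were complete.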